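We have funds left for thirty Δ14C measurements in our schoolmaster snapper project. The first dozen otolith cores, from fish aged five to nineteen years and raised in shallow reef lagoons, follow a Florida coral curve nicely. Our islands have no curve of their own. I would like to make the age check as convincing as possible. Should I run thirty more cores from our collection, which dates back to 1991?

Spend the money on edges. More cores cannot reveal whether Florida's curve sits above your fish, and if it does, their agreement means you have undercounted. An excess around 5‰ conceals roughly two years.

Select adults with recorded capture dates across your sites and decades, and sample the outermost 0.2 mm beside the sulcus. Date each sample halfway through its growth period and fit a line. Compare its level and slope with Florida's, then retest your existing cores against it. If adding years reduces their squared residuals, suspect missed zones.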